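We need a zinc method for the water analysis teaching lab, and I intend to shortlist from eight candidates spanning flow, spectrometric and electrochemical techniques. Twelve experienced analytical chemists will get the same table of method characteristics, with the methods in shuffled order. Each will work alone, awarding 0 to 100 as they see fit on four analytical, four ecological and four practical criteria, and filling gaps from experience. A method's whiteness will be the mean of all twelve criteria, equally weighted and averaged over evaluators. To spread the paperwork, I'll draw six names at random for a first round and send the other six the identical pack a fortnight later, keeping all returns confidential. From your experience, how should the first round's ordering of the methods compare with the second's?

I have no personal experience of running panels, but I can reason from the design. My first worry is that free scoring lets one chemist award 90 where another gives 60. Yet everyone scores all eight methods, so general generosity cancels from the ordering. What matters is disagreement about particular methods, and each mean pools twelve criteria from six people.

Those scores aren't fully independent, since someone fond of electrochemistry may favour it throughout. If such preferences shift an individual's overall score for a method by roughly 5 to 8 points, a six-person mean is uncertain by about 2 to 3. That can swap methods a few points apart, but will seldom reverse a gap of ten. Wholesale reshuffling would need nearly tied methods, whereas the shared table anchors everyone to the same differences in sensitivity, waste and cost.

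I see little danger in the fortnight's delay, given random allocation, identical packs and confidential returns.

I therefore expect broadly the same ordering in both rounds, with similar methods at the top and bottom and some swaps between close neighbours, even if individual scores vary widely. I'd pool all twelve returns, shortlist the leading group and settle near ties on teaching needs.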